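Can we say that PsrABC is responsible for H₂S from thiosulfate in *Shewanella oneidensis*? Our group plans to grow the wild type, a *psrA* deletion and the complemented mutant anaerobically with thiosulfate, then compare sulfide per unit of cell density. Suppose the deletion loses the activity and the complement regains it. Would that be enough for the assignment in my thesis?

Yes, that is enough. Assignments in this organism go wrong when people spot cystathionine β-synthase homologs and rely on the inhibitor aminooxyacetate to confirm their role. Those homologs are annotated as cysteine synthases, and in aerobic LB, 50 μM of the drug pushes H₂S up, a net effect that cannot identify an enzyme. Your argument uses neither resemblance nor a drug. The activity would disappear with *psrA* and return with it, under the very conditions you are describing. With that outcome, write that PsrABC produces the H₂S in your anaerobic thiosulfate cultures.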